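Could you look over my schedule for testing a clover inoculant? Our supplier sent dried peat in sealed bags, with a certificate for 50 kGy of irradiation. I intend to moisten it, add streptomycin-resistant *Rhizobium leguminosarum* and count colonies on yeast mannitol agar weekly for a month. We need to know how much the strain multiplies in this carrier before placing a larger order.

The most important addition is a set of bags that receive no rhizobia. The certificate records a dose, and tolerant bacteria can survive high doses in dry material. Once wet, they can feed on dead biomass and form colonies that you would credit to your strain. There is too little evidence to predict whether your peat is affected, so test it.

First, wet some peat, incubate it and plate it at intervals, holding the plates for a week or longer. Plating only at the start can miss rare survivors. Should anything appear, autoclave all the peat in suitable final containers within a few days of inoculation and test again.

During the month, keep replicate uninoculated bags at the same moisture and temperature as the others. Plate them every week, including the last, and state your detection limit. Add washed rhizobia to the test bags and count from day zero on agar with and without streptomycin, checking that control peat yields nothing on the antibiotic.

If the controls remain blank and the paired counts agree, your ordinary counts will do.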